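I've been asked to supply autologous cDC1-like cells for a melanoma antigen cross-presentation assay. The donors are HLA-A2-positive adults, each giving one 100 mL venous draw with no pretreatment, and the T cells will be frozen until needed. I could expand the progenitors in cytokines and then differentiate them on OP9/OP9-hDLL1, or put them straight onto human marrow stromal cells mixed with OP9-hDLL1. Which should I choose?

Building up numbers first is tempting, but I'd be borrowing a step worked out on other starting material. An expansion step only helps if these particular cells divide in it. Otherwise it spends time and a scarce sample.

That step comes from cord and mobilized blood, and my donors are non-mobilized. Their progenitors can fail to multiply without feeders, and OP9-only stroma may not do much better. I could end up with too few presenting cells for the assay and no second draw.

I'll favour direct plating. The marrow mesenchymal stromal cells probably sustain growth, with OP9-hDLL1 providing Notch ligand. That combination can deliver about 100-fold expansion, around ten times the live cells obtained on OP9/OP9-hDLL1, and more of them are cDC1-like. Each well gets 2,250 irradiated marrow cells and 750 irradiated OP9-hDLL1, then 1,000 progenitors 24 hours later. I'll use FLT3L at 100 ng/mL with the low-dose supporting cytokines, and change half the medium weekly.

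Other groups' experience is mixed, so I'll run both routes on a spare buffy coat first. I'll count XCR1+CLEC9A+ cells per starting progenitor between days 14 and 21, and commit the study samples only after that.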